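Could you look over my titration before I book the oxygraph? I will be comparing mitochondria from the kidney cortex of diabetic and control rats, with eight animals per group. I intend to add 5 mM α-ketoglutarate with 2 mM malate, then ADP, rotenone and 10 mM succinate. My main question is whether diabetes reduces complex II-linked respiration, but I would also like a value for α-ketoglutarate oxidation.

Use two chambers per rat. For succinate, begin with glutamate/malate, then add ADP, rotenone and succinate. Measure α-ketoglutarate oxidation in the other chamber.

In mouse brain mitochondria, starting with α-ketoglutarate in place of glutamate costs around 40% or more of the subsequent succinate rate, despite rotenone, and can mask a modest deficit. I would expect trouble in rat kidney too, but would think again if split preparations gave the same succinate rates and the same diabetic-control gap with both starts. For this booking, keep the two measurements apart.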